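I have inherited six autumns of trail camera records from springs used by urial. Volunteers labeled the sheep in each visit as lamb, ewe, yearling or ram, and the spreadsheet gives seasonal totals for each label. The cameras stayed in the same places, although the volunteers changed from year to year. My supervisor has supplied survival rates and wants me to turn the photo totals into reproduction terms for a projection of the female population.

These ages were judged from photographs by changing volunteers. Each crew probably labeled a different share of male and female yearlings as ewes, so lambs per ewe would shortchange my breeders unpredictably. That is only a suspicion, which I can check by comparing yearlings with expected lamb survivors.

I'll use R = lambs / (ewes + all yearlings), which swapped labels cannot move. Female lambs then equal 0.5 × R × (A + 2Y), with A and Y being that autumn's modeled adult and yearling females. Although yearlings don't breed, doubling them rebuilds my denominator, males included, assuming that both sexes visit the cameras equally.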